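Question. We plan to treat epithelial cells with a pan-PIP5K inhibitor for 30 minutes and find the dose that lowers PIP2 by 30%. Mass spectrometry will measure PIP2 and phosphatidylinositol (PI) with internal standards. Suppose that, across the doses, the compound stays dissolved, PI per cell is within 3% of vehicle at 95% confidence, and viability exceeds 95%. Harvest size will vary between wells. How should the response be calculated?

Model answer. Toxicity is the first worry with an inhibitor, but the stated viability disposes of it.

Unequal harvests call for a reference, and one taken from treated material can distort the result if it also responds. Protein sensors suffer in this way when the sample inexplicably shifts the control electrode whose voltage is subtracted. Similarly, two days of PIP5Kα/γ knockdown can lower PI, masking PIP2 loss and imitating compensation.

Such masking needs an appreciable change in PI per cell. During this brief treatment, any change is confined to 3%, far below the effect sought, so PI is a sound and precise measure of input. Correct both lipids with their standards, divide PIP2 by PI, and express each ratio relative to vehicle. Fit the dose curve and read off where it crosses 0.70.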